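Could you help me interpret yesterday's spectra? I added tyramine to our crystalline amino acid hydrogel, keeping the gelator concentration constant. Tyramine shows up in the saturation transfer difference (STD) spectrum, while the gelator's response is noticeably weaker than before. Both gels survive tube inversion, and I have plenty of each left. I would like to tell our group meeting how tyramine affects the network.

Locate both compounds before claiming displacement. Fibres lack a fixed site count, so tyramine could be joining them, and weaker gelator STD fits any stiffness outcome.

Measure dissolved gelator in both settled gels by fully relaxed proton NMR against a coaxial standard. The solid fraction is 1 − dissolved/total. Next, seek tyramine in wet-gel carbon-13 cross-polarisation magic angle spinning spectra. Broad tyramine peaks plus more solid gelator suggest co-assembly and possible stiffening. Absent peaks suggest surface contact, while extra dissolved gelator points towards softening. These patterns have limited testing, so confirm by rheology.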